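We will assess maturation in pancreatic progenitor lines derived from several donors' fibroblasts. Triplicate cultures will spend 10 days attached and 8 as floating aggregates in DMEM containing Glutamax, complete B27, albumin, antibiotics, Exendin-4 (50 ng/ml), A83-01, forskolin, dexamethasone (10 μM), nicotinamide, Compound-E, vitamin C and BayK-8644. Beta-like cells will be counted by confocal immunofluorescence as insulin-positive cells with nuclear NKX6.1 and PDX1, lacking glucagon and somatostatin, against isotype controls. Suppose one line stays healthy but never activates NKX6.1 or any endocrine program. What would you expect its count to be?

This assay scores a cell only when insulin coincides with nuclear NKX6.1 and PDX1, and glucagon and somatostatin are absent. Complete B27 contains insulin, which cells can take up, and isotype controls would not reveal this because the antibody is binding real insulin. Could that create false counts here? Uptake is most prominent in dying cells, whereas this line is healthy. More decisively, a cell that absorbed insulin would still lack nuclear NKX6.1 and be rejected, even if it retained PDX1 as a progenitor.

The expected count is therefore essentially zero beta-like cells in all three replicates, correctly identifying a line that has failed to mature.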